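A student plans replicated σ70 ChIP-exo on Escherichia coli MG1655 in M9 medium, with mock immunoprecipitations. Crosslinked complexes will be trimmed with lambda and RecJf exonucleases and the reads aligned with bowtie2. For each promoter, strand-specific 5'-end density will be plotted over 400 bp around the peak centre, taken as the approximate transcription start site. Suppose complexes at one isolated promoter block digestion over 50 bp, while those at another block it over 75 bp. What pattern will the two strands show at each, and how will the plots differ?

Let's draw a duplex with a complex sitting on it. Lambda exonuclease digests each strand from 5' to 3' until it meets the block, and RecJf clears single-stranded DNA. The top strand's surviving 5' end therefore marks the left border, and the bottom strand's marks the right. Because we plot only 5' ends, we see the two edges with little signal between them.

Now suppose we reach a wrong answer despite clean mocks and agreeing replicates. Neither control tests whether the peak centre is really the transcription start site. Polymerase sits asymmetrically on a promoter, so the centre could plausibly be off by roughly 10 to 20 bp. That matters if we label a border as an exact promoter coordinate. But it moves both strands' peaks equally and leaves their separation untouched. We would need an error of more than 160 bp to push even the wider footprint's border out of our window, which is implausible for an isolated peak.

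Could ragged stopping blur the comparison? Variable crosslinks can spread an edge over several bases or add shoulders. The spread would have to approach the 25 bp difference to hide it, and with the blocked lengths as given, it should be well short of that.

So at each promoter we expect a forward-strand peak on the left and a reverse-strand peak on the right, in reference coordinates, with a trough between them. With zero at the midpoint, the 50 bp complex gives peaks near -25 and +25, and the 75 bp complex gives peaks near -37 and +38. The second pair is 25 bp farther apart, without either peak needing to be broader or taller. Their heights reflect occupancy and recovery, while their spacing gives us the blocked length.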